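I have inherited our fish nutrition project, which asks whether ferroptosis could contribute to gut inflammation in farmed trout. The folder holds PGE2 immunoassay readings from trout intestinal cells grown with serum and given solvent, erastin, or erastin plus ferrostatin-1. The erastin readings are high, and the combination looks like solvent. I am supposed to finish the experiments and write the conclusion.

Before writing, I need to know what ferrostatin-1 does to unstressed trout cells. It can lower resting prostaglandin release in mouse fibroblasts, but I cannot assume how far that carries over to fish. If it halved output in every well while erastin doubled it, the combination would match solvent with the erastin effect fully intact.

So I will rerun the three groups alongside ferrostatin-1 by itself, counting live and dead cells. I will divide erastin by solvent, divide the combination by ferrostatin-1 alone, and test the difference as the interaction in a two-way ANOVA on log PGE2. I need the second ratio to be close to one and clearly smaller than the first. If they are alike, the question stays open. The inhibitor-only readings must also clear the assay's quantification limit, since they are my denominator.

The serum needs thought too. It brings oxylipins that living cells remove and dead cells leave behind. I will incubate identical medium in empty wells and write "release" only if erastin exceeds both those wells and solvent.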